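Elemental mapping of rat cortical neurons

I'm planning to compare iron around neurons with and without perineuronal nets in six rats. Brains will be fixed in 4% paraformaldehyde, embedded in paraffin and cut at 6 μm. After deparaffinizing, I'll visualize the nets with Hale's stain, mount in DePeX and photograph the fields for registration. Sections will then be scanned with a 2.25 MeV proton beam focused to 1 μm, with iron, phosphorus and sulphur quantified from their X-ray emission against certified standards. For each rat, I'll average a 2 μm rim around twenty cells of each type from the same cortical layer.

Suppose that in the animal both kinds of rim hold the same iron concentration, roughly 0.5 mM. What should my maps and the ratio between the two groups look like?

With equal iron in life, you would expect similarly faint rims around both cell types and a ratio near 1.

However, Hale's stain works by binding colloidal iron to the nets' negatively charged glycosaminoglycans, usually followed by ferrocyanide, which adds more iron as it forms Prussian blue. X-ray emission cannot distinguish this iron from the tissue's own. Your 0.5 mM is only about 28 μg per gram of wet tissue, and a deposit visibly blue in a 6 μm section should contain many times that. Because it accumulates on the very structure that defines your groups, neither certified standards nor normalizing to phosphorus or sulphur will remove the bias.

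To measure native iron, identify the nets with an iron-free label, such as fluorescent Wisteria floribunda agglutinin, and compare with unstained sections to check for iron gained or lost during labelling.

As planned, your maps will show bright iron rings around net-bearing neurons and a ratio well above 1, probably severalfold or more, produced by the stain.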